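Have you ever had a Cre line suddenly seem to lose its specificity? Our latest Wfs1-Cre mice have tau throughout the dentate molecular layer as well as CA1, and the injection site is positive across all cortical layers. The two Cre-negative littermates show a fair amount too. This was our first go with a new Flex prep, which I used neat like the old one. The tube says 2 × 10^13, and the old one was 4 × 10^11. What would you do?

I'd dilute the virus, because your Cre line is probably fine. At the same volume, you injected 50 times as many genomes, and expression in Cre-negative littermates shows that the vector is making tau without Cre.

Flex preps usually contain a small fraction of genomes that recombined during production, and unflipped genomes can also express weakly. At high doses this becomes visible, explaining both the labeling across layers and the dentate band, where layer II stellate cells terminate. High doses can also recruit cells with only a trace of Cre.

1. Run a small titration. Try 1:50, which matches the old 4 × 10^11, bracketed by 1:15 and 1:150, since titers from different sources aren't directly comparable. Dilute fresh in sterile PBS with 0.001% Pluronic F-68 in low-binding tubes to limit losses. For 1:50, add 2 µL to 98 µL.

2. Inject two or three Cre-positive mice and two Cre-negatives per dose, keeping your usual volume, coordinates and survival time. A shorter wait can hide leak. Include the old prep if any remains.

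3. Stain for human tau, Wfs1 and reelin, and image everything at identical settings alongside an uninjected section. Choose the highest dose that labels Wfs1 islands and their CA1 projection while leaving stellate cells and Cre-negatives essentially blank.

4. If leak persists at every useful dose, ask the producer to confirm the serotype, promoter and titer, and to test for already flipped genomes. A high flipped fraction calls for a new prep from verified plasmid grown in a recombination-deficient strain.

I'd only investigate the colony if the old prep also misbehaves or dentate labeling persists in Cre-positives once the negatives are clean.

Don't use this cohort to measure spread, because tau in CA1 neurons could reflect direct transduction. Keep its sections as a positive control for leak, and titrate each new lot before committing study animals.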